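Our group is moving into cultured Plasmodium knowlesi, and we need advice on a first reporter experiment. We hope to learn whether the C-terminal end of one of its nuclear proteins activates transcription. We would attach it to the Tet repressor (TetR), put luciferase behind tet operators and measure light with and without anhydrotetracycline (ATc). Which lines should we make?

Make the fusion line and a TetR-only line, both single-copy, with identical locus, driving promoter and reporter. In Plasmodium berghei schizonts, TetR alone can give about as much signal as a repressible fusion, and ATc cannot distinguish them because it releases the whole protein. For P. knowlesi, assume neither silence nor activity. Measure both lines and wild type, with and without ATc. If TetR alone sits at wild-type background, the usual reading holds. Credit your fragment only when the untreated fusion significantly exceeds untreated TetR alone across three independent experiments.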